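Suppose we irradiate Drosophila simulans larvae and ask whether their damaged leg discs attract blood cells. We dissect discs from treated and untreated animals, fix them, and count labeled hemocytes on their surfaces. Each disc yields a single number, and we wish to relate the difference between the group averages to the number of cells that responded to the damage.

Model the count after w washes as N = L·a^w + R·b^w, where L counts loose cells, R counts recruited cells, and a and b are their fractions retained per wash. Without washing, variation in L masks R. If recruits grip harder, b exceeds a, so moderate washing leaves mainly recruits. Unequal retention thus supplies the signal. Harsh washing erases both terms.

Therefore, try zero to five gentle 10-minute washes, expecting to need three or four. Adopt the number that leaves controls consistently low and a known recruiter populated. Evidence from melanogaster competition varies between labs, so verify this separation in simulans.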